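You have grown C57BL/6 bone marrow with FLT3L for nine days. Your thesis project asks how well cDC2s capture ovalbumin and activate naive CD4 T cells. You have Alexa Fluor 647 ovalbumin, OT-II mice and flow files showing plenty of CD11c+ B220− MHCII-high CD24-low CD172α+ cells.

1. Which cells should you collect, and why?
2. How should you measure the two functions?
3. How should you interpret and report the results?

**Answer 1.** Collect the CD115− CX3CR1− cells within that gate as your cDC2s. Half or more of the gate can be CD115+ CX3CR1+ precursors, which capture antigen avidly but prime poorly. Testing the mixture exaggerates cDC2 uptake and understates priming per cell. Precursors belong to the DC lineage and express Zbtb46 and high MHCII, so neither those markers nor monocyte exclusion ensures purity.

Stain for viability, CD11c, B220, MHCII, CD24, CD172α, CD115, CX3CR1 and CD83, leaving the ovalbumin channel free. Work cold because CD115 is labile. Apply your existing gate to live singlets, then plot CD115 against CX3CR1 using fluorescence-minus-one controls. Keep the double-positive cells for comparison. Only then divide the double-negative cells into CD83+ mature and CD83− immature cDC2s, since choosing CD83− cells alone enriches precursors.

**Answer 2.** For capture, give fluorescent ovalbumin for one hour at 37°C, with a 4°C control for surface binding, and analyse each subset separately. For priming, pulse the culture with 100 µg/mL ovalbumin for 30 minutes, wash and sort. Titrate each subset against 25,000 naive OT-II cells and measure proliferation after three to five days. Follow viability too, because precursors survive co-culture poorly, which may partly explain their weak priming.

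**Answer 3.** Expect both cDC2 subsets to prime strongly despite modest uptake, so a dim ovalbumin signal does not indicate a failed sort. Clusters with dendrites after overnight culture provide another check. Report subset frequencies in every condition, since overnight LPS, CpG or poly(I:C) depletes precursors and increases mature cells. Call anything collected without the two extra markers "cDC2-gated cells".

The expected proportions rest on one laboratory's C57BL/6 cultures, so count your own. The precursors may not all be committed to becoming cDC2s, and the exclusion needs testing before use on tissues or human cells.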